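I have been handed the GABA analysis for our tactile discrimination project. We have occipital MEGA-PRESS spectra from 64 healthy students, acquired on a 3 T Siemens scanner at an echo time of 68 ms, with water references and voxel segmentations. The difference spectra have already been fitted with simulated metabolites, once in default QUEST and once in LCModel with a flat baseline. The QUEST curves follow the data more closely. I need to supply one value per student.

Before choosing, I need to see what each fit is calling GABA. About half the 3.0 ppm peak comes from macromolecules, which our basis lacks, and Siemens spectra often have a separate feature at 3.2 ppm. GABA can broaden over both, cleaning the residual while probably inflating estimates and blurring differences between students.

So I will first overlay the group-mean data, components, baseline and residual. I will distrust any fit whose GABA reaches across 3.2 ppm or whose baseline rises under 3.0 ppm. A fit avoiding both wins, even with peaks left over.

Ideally, I will refit with a two-proton Gaussian at 3.0 ppm, 14 Hz wide at half maximum, and a stiff baseline, reporting Gaussian plus GABA as GABA+. The gain should be modest, and I must check that the Gaussian has not spread too.

Then I will rank-correlate each method's water-referenced values, without tissue correction, with grey matter fraction, excluding bivariate outliers and bootstrapping students to compare methods. Grey matter holds more GABA, so clearly weaker tracking is a warning. However, this is only a proxy, and each correlation will be uncertain by roughly ±0.25, so the plots settle close calls.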